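A brief, cold dose of formaldehyde ought to leave isolated nerve terminals as they were, or so a neuroscientist would think. Instead they clump, probably because the fixative's reversible reactions go on linking them, and their apparent size grows.

Microscopists who move fixed cell nuclei abruptly into nearly salt-free acid might expect swelling. The nuclei shrink, and no one knows why. Both preparations change the thing being measured, and both defeat a sensible guess.

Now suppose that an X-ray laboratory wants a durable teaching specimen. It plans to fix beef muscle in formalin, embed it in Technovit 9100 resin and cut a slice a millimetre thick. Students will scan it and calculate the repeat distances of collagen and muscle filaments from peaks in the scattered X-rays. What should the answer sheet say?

Once again, treated material is standing in for living material, and intuition about what it can withstand is untested. The resin takes the place of the fixative or acid, and the repeat distances that of particle size. Textbook answers could mark correct measurements wrong.

The actual changes have to be learned by observation, and remain unexplained. Collagen, for all its strength, can lose its peaks entirely in this resin. The fragile muscle lattice keeps both of its own, about 1.4 times farther from the pattern's centre, meaning spacings about 30% smaller.

Those figures rest on little evidence, so the instructor should first scan the slice beside unprocessed meat from the same cut. The answer sheet should provisionally move the muscle peaks from 0.17 and 0.30 to 0.25 and 0.43 nm⁻¹, and the collagen exercise should use a piece given formalin alone.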